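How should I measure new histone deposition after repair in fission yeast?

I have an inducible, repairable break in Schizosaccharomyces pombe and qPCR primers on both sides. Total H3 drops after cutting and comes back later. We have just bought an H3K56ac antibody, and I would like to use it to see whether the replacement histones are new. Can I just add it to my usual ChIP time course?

First add a parallel culture containing the sirtuin inhibitor nicotinamide, starting before H3 returns and continuing through every harvest. In budding yeast, sirtuins seem to remove H3K56ac at a repaired break so fast that ordinary ChIP stays about level despite an active checkpoint. Your usual protocol could thus miss real deposition.

That evidence is narrow and may not transfer to pombe. Treat the budding yeast dose, 25 mM, as a starting point, and check its activity with a bulk H3K56ac immunoblot. An rtt109 deletion will test antibody specificity.

Monitor cutting, repair and checkpoint activation under both conditions. Cluster your harvests around the first repair product, as any increase may be short-lived even with the drug. From each chromatin preparation, pull down both H3K56ac and H3, then divide their input-normalized signals. Graph this against the preinduction value for a site roughly 0.6 kb away, with a separate graph for an unbroken locus to reveal global effects.

A local pulse seen only with nicotinamide would suggest that marked histones arrive and are promptly deacetylated.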